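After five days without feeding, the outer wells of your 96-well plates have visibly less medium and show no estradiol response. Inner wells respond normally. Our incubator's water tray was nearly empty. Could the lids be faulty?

Faulty lids are unlikely. The nearly empty tray points to evaporation, which hits outer wells hardest and concentrates the medium enough to stall growth.

Refill the tray with sterile water and check it twice a week. Fill the perimeter wells with 200 µL of sterile PBS, use the inner 60 with 200 µL of medium, and renew the treatments every two to three days. Keep plates away from the door and fan, and exclude the affected wells from this run.

To confirm, incubate a plate of PBS for five days once humidity has recovered, then compare edge and center volumes. If losses remain obvious, check the door seal and try a breathable plate seal. If lids rock or look warped, send us a photo and the lot number.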